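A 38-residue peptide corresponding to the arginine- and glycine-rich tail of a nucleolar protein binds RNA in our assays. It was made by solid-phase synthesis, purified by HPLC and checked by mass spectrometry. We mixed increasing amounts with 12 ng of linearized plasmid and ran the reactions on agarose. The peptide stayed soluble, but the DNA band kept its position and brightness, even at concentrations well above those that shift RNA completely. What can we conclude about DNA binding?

Begin with what produces a shifted band. For simple binding, the fraction of DNA bound is f = P/(P + Kd), where P is the concentration of free, available peptide and Kd is the dissociation constant. An unmoved band implies that P is small relative to Kd, or that complexes fall apart during the run.

We normally equate P with the concentration added, provided that peptide is in excess. That can fail for an RNA-binding protein expressed in bacteria. Host RNA can follow it even through boiling in SDS and gel purification, and probably covers the surface that DNA would use. The available concentration is then lower than it seems. Such material calls for comparing RNase-treated and mock-treated portions, with an RNase-plus-DNA control and confirmation that the treated protein is soluble and RNA-free.

This peptide, however, was assembled chemically on a resin. It has never been in a cell and has no host RNA to lose. Digestion would uncover no extra binding surface, and would introduce RNase A, which can itself bind DNA. The usual assumption holds, so finish the ordinary analysis.

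1. Convert the amount in each lane to molarity, using the net peptide content, so that the tested range is explicit.
2. Measure the free DNA in each lane and calculate f = 1 − (free DNA signal/DNA-only signal).
3. Inspect the wells and the length of each lane, because basic peptides can trap or smear DNA without producing a sharp band.
4. Repeat with fresh dilutions, including DNA alone, peptide alone and the known RNA target as a positive control.

If f remains near zero while the RNA shifts, report that the peptide shows no detectable binding to this DNA in this buffer and concentration range. Other DNA structures and the full-length protein would need their own tests.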